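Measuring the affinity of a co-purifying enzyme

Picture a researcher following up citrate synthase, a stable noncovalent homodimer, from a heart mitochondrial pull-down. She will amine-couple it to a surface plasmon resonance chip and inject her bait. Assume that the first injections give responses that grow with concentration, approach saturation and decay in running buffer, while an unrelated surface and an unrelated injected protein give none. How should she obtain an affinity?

Oligomeric hits need extra attention when they pull down but fail to bind on the sensor. Immobilized commercial glutathione S-transferase, for instance, binds truncated prostacyclin synthase only after a pH pulse cuts its surface signal in half. Here the untreated enzyme already binds specifically, so there is no missing interaction to recover.

She should subtract the reference and buffer responses, then fit the equilibrium response R against bait concentration C using R = Rmax × C/(KD + C), where Rmax is the saturating response. She reports the dissociation constant KD as usual.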